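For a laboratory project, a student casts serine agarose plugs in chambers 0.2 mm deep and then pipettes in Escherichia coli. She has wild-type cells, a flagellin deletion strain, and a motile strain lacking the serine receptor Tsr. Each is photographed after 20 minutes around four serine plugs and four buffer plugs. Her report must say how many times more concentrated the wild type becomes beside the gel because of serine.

Most people would first divide the wild-type counts by those of the flagellin mutant.

**1. Why could that mislead her?**

Non-swimmers can be nearly absent beside the plug, reaching a plateau only farther out. The tiny denominator then produces huge apparent attraction. Filling probably leaves a still, cell-free layer around the gel. By t = w²/(2D), non-swimmers with D = 0.2 µm²/s would need nearly two hours to cross an illustrative width of 50 µm, which swimmers cover in seconds.

**2. What should she calculate?**

She should measure density in 10 µm strips from the actual gel boundary and normalize each profile to its far plateau. She then divides wild type with serine by wild type with buffer, and separately by the Tsr mutant with serine. Both references can reach the gel, but neither should gather appreciably.

**3. Would an empty strip mean that serine repels the flagellin mutant?**

No, those cells cannot swim away. The loading explanation remains untested, however, so she should check that the strip appears immediately around buffer plugs, excludes inert cell-sized beads, and admits swimmers.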